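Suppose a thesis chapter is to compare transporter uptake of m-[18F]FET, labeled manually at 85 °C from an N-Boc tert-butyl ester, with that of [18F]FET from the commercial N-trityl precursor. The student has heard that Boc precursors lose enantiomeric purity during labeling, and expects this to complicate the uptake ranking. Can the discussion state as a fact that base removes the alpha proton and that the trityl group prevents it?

The loss of purity can be stated plainly, but the mechanism should be called likely. Heated labeling of this Boc ester costs about 20 points of enantiomeric excess (ee) with hydroxide elution and about half that with tosylate. Removal of the alpha proton fits this behavior, since even tosylate emerges from a carbonate QMA cartridge near pH 9 in water.

The trityl tert-butyl ester gives essentially one enantiomer, and its protecting groups probably hinder proton removal. However, ring substitution, precursor source and labeling procedure also differ, so trityl cannot be given sole credit.

The uptake ranking depends on composition, whatever the mechanism, because transporters can distinguish enantiomers. Prefer a trityl precursor for the meta tracer, or use tosylate if Boc must stay. Resolve a racemic standard by chiral HPLC, then calculate ee = 100 × (S − R)/(S + R) for precursor and product.

The student should report those values beside the uptake data and attribute any loss to “racemization during labeling, probably through base-mediated removal of the alpha proton.”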